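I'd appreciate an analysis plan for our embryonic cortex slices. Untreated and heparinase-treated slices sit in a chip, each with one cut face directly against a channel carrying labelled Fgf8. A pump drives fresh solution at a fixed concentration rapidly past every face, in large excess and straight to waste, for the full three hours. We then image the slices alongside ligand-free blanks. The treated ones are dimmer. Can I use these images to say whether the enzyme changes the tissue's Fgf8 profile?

Yes, an ordinary endpoint comparison will answer that. The concern in similar experiments comes from finite sources such as soaked beads. Altered tissue can run a bead down, making a loss of supply look like poor spreading. Your pump continually replaces the solution at the cut face, so both groups meet the same concentration throughout.

First, exclude the channel and average intensity in 10 µm strips parallel to the face, continuing until the signal reaches background. Subtract the matching ligand-free blank, and express all values relative to the untreated slices' mean first strip.

Next, calculate the area under each slice's profile. Fit candidate decay curves, such as an exponential and a power law, and let the residuals decide between them. Compare area and slope between treatments with confidence intervals, counting slices from one embryo as related samples.

Report any difference as an effect of the enzyme on the tissue's profile at three hours. You would need further time points only to describe the kinetics or to claim a steady state.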